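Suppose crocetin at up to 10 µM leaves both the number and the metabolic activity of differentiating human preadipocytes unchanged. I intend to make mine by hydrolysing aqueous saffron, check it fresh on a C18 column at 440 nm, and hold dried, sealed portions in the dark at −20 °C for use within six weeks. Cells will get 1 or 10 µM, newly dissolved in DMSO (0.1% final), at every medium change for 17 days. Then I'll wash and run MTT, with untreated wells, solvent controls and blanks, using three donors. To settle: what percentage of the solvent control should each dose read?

MTT was developed on ordinary cultured cells, and it assumes that only the cells reduce the dye and only formazan absorbs near 570 nm. Crocetin is a coloured antioxidant, so I should check both assumptions. Its absorbance lies around 420 to 450 nm and is negligible at 570 nm. Even before washing, 10 µM is roughly a hundredth of the usual MTT concentration, so direct reduction by the residue should be trivial.

My cells also differ in holding lipid droplets, which can take up formazan. That would matter if lipid content differed and extraction were incomplete, but thorough solubilisation recovers the dye wherever it sits.

Could my stock deteriorate after the column check? Polyenes do oxidise and isomerise, but mine will be dry, sealed, dark and frozen for at most six weeks, then freshly dissolved. A modest loss would only lower a dose that already has no effect. To move the reading, breakdown products would have to be active at roughly micromolar levels or below, which seems unlikely.

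With cell number and metabolic activity unchanged, and DMSO matched at 0.1%, I expect both 1 and 10 µM to read about 100% of each donor's solvent control after blank subtraction.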